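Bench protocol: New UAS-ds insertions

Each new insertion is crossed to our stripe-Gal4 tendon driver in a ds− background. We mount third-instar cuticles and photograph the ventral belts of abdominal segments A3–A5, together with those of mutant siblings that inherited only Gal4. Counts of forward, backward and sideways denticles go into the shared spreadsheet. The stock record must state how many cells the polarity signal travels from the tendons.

1. Drive that insertion in ft− larvae too, because distant rows can shift without Ds–Ft bridges, making one cell's reach resemble two.
2. Include driver-only ft− siblings, since each mutant starts from a different pattern.
3. Score rows blind as (forward − backward)/total, keeping larvae as replicates.
4. Subtract each mutant's own baseline, then subtract the ft− shift from the ds− shift. This removes side effects, assuming both share them.
5. Record the farthest distance whose remaining shift points tendonward, with a confidence interval excluding zero. Intervening cells must respond too, because relay passes through them.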